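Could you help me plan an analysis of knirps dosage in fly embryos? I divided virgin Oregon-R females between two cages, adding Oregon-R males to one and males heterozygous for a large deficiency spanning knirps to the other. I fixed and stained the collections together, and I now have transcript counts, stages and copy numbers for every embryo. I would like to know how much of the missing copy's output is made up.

An early embryo's transcript count reflects both its own genes and the egg its mother built. When mothers carry a multigene deficiency, altered eggs can raise zygotic expression and exaggerate compensation. Your deficiency came through the males, and both cages had Oregon-R mothers, so that difference is absent.

Go ahead with the ordinary comparison. Within matched stages, divide the mean one-copy count by the mean two-copy count to obtain R. Report 2R − 1 as the fraction made up, with an interval from bootstrapping embryos.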